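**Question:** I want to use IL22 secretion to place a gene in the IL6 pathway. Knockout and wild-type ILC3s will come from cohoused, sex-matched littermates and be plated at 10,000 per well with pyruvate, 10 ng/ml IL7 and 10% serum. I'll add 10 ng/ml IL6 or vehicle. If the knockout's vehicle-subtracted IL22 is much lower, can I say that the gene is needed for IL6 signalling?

**Best answer:** Most readers will ask about microbiota differences, which your cohoused littermates largely take care of. I'd look at the fact that two pathways will be active while you assign the defect to one. When signals cooperate, breaking either reduces their joint output, and the baselines may reveal nothing because the cooperation never occurs there.

IL7 could be that second signal. A knockout that merely senses IL7 poorly might lose much of its apparent IL6 response, and you would put the gene in the wrong pathway.

Maintenance doses of IL7 can boost IL6-induced IL22 while inducing little themselves, so vehicle subtraction leaves the boost in. This rests on one mouse lymphoma line and needs testing in ILC3s. Wash both genotypes free of IL7, then test IL6 at 0, 1, 10 and 50 ng/ml with and without IL7 added back. Include 10 ng/ml IL23 in each arm to check responsiveness, and express the 24-hour IL22 per viable cell as well as per well, since the knockout might simply survive less well. A defect that persists in healthy IL7-free cells supports a role in the IL6 response. If it appears only with IL7, investigate IL7 signalling or the interaction.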